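Can a method create the thing it finds?

Biochemists detect extra sulfur on proteins with a bulky tag that slows them on a gel. Proteins joined in pairs can emerge as tagged single units, probably because tagging breaks a delicate sulfur bridge. The gel then understates the pairing.

Crystallographers use a kinase to put phosphate on a peptide tethered to its binding partner. Sometimes the tether occupies the binding groove instead, backwards, probably because it too received a phosphate. A blurry map can make it look like the intended peptide.

In both, a step seems to do more chemistry than was asked of it.

**Exercise**

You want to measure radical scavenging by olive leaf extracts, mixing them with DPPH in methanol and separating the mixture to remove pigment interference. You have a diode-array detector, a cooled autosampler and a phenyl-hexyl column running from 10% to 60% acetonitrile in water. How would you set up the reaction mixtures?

**Solution**

Like the bridge and the tether, the radical is open to unrequested chemistry, here during separation. Water-rich gradients on C18 convert it to its reduced form, DPPH-H, and even 1 mM can vanish. A phenyl-hexyl column may do likewise, making the extracts look stronger than they are.

Since you cannot redesign the radical as you could a tether, find a concentration that swamps the loss. Run DPPH without extract from 0.5 to 3 mM, using your own gradient and injection volume. Plot its 517 nm area divided by the DPPH-H area at 330 nm, and choose a point beyond where the curve levels, within the detector's linear range. The provisional choice is 2.5 mM: five volumes of 3 mM DPPH to one of extract.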